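Anyone sequencing a positive blood culture would assume that removing human cells first must help. Yet I read that the resulting DNA can be impure and quickly disable a nanopore sequencer's pores, probably through carried-over contaminants. Dealing with the obvious nuisance doesn't make a preparation harmless to the proteins that must work in it.

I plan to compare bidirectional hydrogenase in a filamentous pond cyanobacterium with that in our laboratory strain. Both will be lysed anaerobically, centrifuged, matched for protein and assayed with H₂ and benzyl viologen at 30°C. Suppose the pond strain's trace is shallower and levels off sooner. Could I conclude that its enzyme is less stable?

Each enzyme would be working amid its own lysate's leftovers, and leftovers can cut a sensitive process short. Hydrogenase is my pore, and excluding air is my reassuring precaution. I might assign to the protein a weakness that belongs to its surroundings. Cleared cyanobacterial extract can stall within about half an hour, probably from small inhibitors or residual oxygen, although for the pond strain that's only a suspicion.

I couldn't draw the conclusion, then, because anaerobic handling doesn't guarantee sustained activity. Cleanup helps, and this enzyme also benefits from a thiol, which sequencing wouldn't have taught me. I'll desalt both extracts anaerobically, dilute to 0.5 mg/mL and add fresh reduced glutathione to 2.5 mM. I'll run untreated and desalted-only portions beside them for 200 minutes. If preparation is the limitation, full treatment should give steeper, longer traces.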